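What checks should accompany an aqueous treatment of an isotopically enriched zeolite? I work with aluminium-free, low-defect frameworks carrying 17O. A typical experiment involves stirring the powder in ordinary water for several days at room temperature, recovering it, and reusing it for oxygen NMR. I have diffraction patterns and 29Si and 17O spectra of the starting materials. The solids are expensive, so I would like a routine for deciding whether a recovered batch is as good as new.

Most people would repeat the diffraction and 29Si measurements and pass the batch if nothing had changed. Those measurements test the structure, however, and can look the same after much of the label has gone. Small amounts of water enter even hydrophobic frameworks with no detectable silanols, and Si–O–Si bonds open and close again with different oxygen. This starts within hours and needs no pore filling.

Use this routine instead.

1. Estimate the exchanged fraction, f = (x − x0)/(xw − x0). Here x0 and x are the framework isotope fractions before and after treatment, and xw is that of the water, in excess. For a week of stirring, allow roughly a tenth for FER, a third for MFI and up to half for CHA. Do not scale linearly with time, because exchange can level off.

2. Work out the cost. About 1 − f of the signal per milligram remains, and equal signal-to-noise takes 1/(1 − f)² times the scans. Losing half the label quadruples the measurement time.

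3. Keep precious material dry and use unlabelled solid for aqueous work wherever you can. This matters most. If contact is essential, test a small portion with the same duration, agitation and drying. Shaking can cause less exchange and damage than stirring, so they are not interchangeable.

4. Dry and weigh the recovered powder. Compare its short-flip-angle 17O MAS intensity per milligram with a standard of known enrichment, allowing several percentage points of uncertainty. Recalibrate the standard if it has ever been wet.

5. Confirm that the label is in Si–O–Si sites by triple-quantum MAS, which excludes mobile water. Use diffraction and 29Si NMR to assess damage.

The rough figures rest on few preparations and are inferred from uptake, so rely on your own test portion. They do not tell you what happens in humid air or dense silica.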